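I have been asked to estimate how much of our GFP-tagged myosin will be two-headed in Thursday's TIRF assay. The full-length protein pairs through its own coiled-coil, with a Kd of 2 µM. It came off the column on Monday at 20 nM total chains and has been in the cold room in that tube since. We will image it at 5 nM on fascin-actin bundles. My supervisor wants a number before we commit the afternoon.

The usual calculation assumes equilibrium at the imaging concentration, so I should check that this applies. It can fail when a motor is stored well above its Kd and diluted just before loading. Dimers formed in the tube may then survive into the chamber and give far more runs than predicted, which probably explains why full-length myosin X can be imaged straight from a 10 µM stock.

Our tube, though, has sat for days at 20 nM, a hundredfold below the Kd. For total chain concentration C, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the paired fraction is 1 − M/C. That gives only about 2% in the stock itself. There is no large pool of dimers to carry over, however fast I pipette.

I will therefore use the ordinary equilibrium estimate. At 5 nM, about 0.5% of chains will be paired, or roughly 12 pM dimer. I will report that figure, say that runs should be scarce, and suggest making a much more concentrated preparation before we spend the microscope time.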